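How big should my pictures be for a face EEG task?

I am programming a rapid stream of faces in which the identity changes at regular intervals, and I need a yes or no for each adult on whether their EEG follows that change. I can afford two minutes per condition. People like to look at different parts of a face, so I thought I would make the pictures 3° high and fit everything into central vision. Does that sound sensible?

Go for about 6.7° or a little more. The height on screen is 2 × viewing distance × tan(angle/2), which works out to roughly 0.117 times the distance. Detection in individuals gains little beyond that.

Packing the features near the fovea costs you much of the identity signal, perhaps because fine detail is hard to pick up in a glance. If you tried five fixation spots with your size and timing, only around one adult in seven would pass at all of them. Most would pass at some and fail at others, so you would have no assurance that gaze had stopped mattering. Even a central cross would miss about half your volunteers.

With the bigger pictures, sample several spots if you can. Otherwise, put the cross just under the nasion, the dip at the top of the nose, and expect roughly 85% to reach significance. Evidence favoring that exact spot is thin, so pilot it against the eyes and mouth, and retest anyone who fails with the cross elsewhere.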